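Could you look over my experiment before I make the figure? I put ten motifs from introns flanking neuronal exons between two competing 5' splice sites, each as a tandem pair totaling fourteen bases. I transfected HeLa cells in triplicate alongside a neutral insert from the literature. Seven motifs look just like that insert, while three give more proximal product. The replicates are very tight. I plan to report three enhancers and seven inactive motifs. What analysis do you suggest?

Hold those labels until you know what your reference does. Published neutral inserts may have been cleared only of exonic enhancers and silencers. Intronic motifs are five to seven bases long and number in the hundreds, so one can easily slip through, and between competing sites they usually suppress the intron-proximal one. You could have seven suppressors and three inert sequences. Tight replicates cannot distinguish these readings, since every comparison inherits the same offset.

1. Search the reference and its cloning junctions for conserved intronic elements as well as exonic enhancers and silencers. Use all members of each family, since a representative can miss a match.
2. If you have no catalog, use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. Flag those conserved more often than other words of their length, using a chi-squared test at Bonferroni-corrected p below 0.001.
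3. Clone six to nine unrelated fourteen-base controls, screened the same way, and transfect them in triplicate beside your candidates. This matters most, because some inserts alter splicing with no recognizable motif.
4. Compute distal / (distal + proximal) and compare the controls with one another. Reclassify any with both a motif and the predicted shift, and say that you did. Leave unexplained outliers in the figure.
5. Test each candidate against the average of the remaining controls, using a t test at p below 0.01. Weigh its effect against the spread among those sequences.
6. Repeat against the most suppressive remaining control to identify your firmest calls.

Meanwhile, describe the seven as indistinguishable from the reference, with activity unresolved. The expected direction rests on limited evidence and varies with context, so let your panel establish the actual bias. Any role in the native neuronal genes will need separate experiments.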